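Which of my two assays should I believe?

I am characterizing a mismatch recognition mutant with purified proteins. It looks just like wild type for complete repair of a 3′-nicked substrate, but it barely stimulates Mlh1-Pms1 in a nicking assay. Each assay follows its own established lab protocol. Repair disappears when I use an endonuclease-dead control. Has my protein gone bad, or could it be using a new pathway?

Best answer: Check whether your two protocols end up at the same salt concentration. A mutant can activate Mlh1-Pms1 well at 100 mM KCl and very poorly at 140 mM, so both results could be correct. Your control would behave just as you describe, since the repair permitted by lower salt still uses the endonuclease.

For everything you pipette, proteins included, multiply its salt concentration by its volume. Add those products and divide by the reaction volume. Then try to reverse both outcomes by raising salt in the repair assay and lowering it in the nicking assay, so that each is run at 100 and 140 mM total. Always include wild type, do three repeats, and express the mutant as a fraction of wild type after subtracting background from both.

If mutant repair drops and mutant nicking recovers, you have a salt-sensitive activation defect. These concentrations are not established for mutants generally, so try values between them if your wild type struggles. If a smaller mismatch between assays remains, remember that a long repair incubation can understate a partial nicking defect.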